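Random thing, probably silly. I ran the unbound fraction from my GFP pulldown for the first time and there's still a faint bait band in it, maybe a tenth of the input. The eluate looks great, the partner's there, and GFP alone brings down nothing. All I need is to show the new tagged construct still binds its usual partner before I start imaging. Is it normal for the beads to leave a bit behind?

Yes, that's completely normal. Beads rarely capture everything, and if you loaded equivalent fractions of input and unbound, you caught about 90% of the bait, which is a good pulldown. Leftover bait would only matter if you needed complete depletion.

Your partner comes down with the construct and not with GFP alone, which is what you needed to show, so go ahead and start imaging. When you do, favor the dimmer cells, since they're less likely to show mislocalization from overexpression.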